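Anyone building a library of RNA start sites would expect the copying primer merely to start copying. Yet it can end up inside false tags, possibly because the enzyme treats its free end like the end of an RNA.

Radiochemists likewise expect heating with fluoride merely to label an amino acid ester. Base, probably washed from the fluoride's cartridge, can also scramble its handedness. Both preparations manufacture forms that nobody intended.

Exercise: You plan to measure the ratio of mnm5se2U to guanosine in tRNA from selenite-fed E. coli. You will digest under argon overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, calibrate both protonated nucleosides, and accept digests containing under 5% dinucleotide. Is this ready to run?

Solution: A reactive step is being trusted to treat ordinary and unusual molecules alike, although susceptible ones can take side routes. The enzymes match the copying or labelling reaction, and mnm5se2U matches the primer or ester. Diverting it while sparing guanosine would depress the ratio and understate selenium incorporation.

The particular fact to learn is that mnm5se2U, like mnm5s2U, can emerge from this digestion as an unidentified product 154 Da heavier. It apparently forms as dinucleotide is cleaved, so passing the 5% test proves too little. Before running, add m/z 506.0 ± 0.2 to 352.041 and 658.066, with no retention window. Confirm by selenium isotopes, base fragments and an enzyme-only blank. Sum the three forms using separate response factors, or mark the ratio as semiquantitative.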